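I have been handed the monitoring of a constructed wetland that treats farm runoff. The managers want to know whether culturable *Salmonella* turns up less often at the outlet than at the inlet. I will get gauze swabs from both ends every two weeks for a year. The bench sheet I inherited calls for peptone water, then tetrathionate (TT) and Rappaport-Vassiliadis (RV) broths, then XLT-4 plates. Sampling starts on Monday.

A pre-enrichment from environmental water can hold culturable *Salmonella* that neither selective broth recovers. Stress from the water may be the reason, though that is untested. If outlet cells fail in the broths more often, I would credit the wetland for losses that happened in my tubes. So what I need most is a plate that skips the broths.

Working at BSL-2, I will shake each swab in 100 mL buffered peptone water with 40 mg/L novobiocin at 42°C for 20–24 hours. On transfer day, I will streak that culture straight onto XLT-4. If I cannot, I will refrigerate it and plate it should both broths fail, accepting some risk of storage loss.

I still need the broths, since I cannot assume the direct plate replaces them. I will put 1 mL into 10 mL TT and 0.1 mL into 10 mL RV for 20–24 hours, with TT at 37°C and RV at the standard 42°C. If we can stock modified semisolid RV all year, it gets 0.1 mL too, at 37°C for the same time.

Each broth and any spreading growth then gets its own XLT-4 plate. I will incubate all plates at 37°C, read them at 24 and 48 hours, purify up to three suspect colonies, and confirm by PCR or agglutination. One confirmed isolate makes a swab positive. I will write "not detected" only when every route fails.

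How much will this matter? Broths alone might lose a tenth or more of my positives, unevenly across seasons. But the evidence is thin and comes from creeks, and my warmer RV could change the gain. Our healthy control strain cannot tell me. I will therefore log each route and divide positives missed by both broths by all positives, monthly, for each end of the wetland. Routes stay fixed all year, and direct-only positives that fail amplicon serotyping still count, with serovar missing.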